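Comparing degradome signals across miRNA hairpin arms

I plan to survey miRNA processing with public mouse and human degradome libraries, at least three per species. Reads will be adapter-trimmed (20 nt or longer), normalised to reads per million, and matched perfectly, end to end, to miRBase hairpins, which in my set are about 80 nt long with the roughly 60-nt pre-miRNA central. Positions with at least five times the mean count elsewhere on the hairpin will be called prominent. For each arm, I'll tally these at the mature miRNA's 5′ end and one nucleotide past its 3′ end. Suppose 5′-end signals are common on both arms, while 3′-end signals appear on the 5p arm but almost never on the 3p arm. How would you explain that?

A degradome read begins at the cut and extends downstream, so it needs at least 20 nt of reference beyond that point. Both 5p ends and the 3p miRNA's 5′ end have enough. However, the 3p miRNA ends where the pre-miRNA does, leaving only about 10 nt of your hairpin. Reads starting there overhang the reference and fail end-to-end matching, however abundant they are.

The asymmetry is therefore expected from your mapping alone, and says nothing about whether Drosha's 3p cleavage products are present. Remap to hairpins extended with about 50 nt of genomic flank, or more for longer reads, before comparing arms.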